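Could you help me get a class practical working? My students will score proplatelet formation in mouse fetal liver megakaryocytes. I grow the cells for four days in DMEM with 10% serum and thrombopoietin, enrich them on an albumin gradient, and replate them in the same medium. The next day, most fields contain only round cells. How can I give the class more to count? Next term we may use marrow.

Keep serum for maturation, but straight after the gradient, wash the cells gently and resuspend them in warm, serum-free DMEM. Proplatelets form almost exclusively in G1, and serum withdrawal apparently holds mature cells there, so more extend within 24 hours than in growth medium. Marrow cells respond too, even without the hirudin they usually need in serum.

Results differ between laboratories, so first split three independent preparations between both media, keeping thrombopoietin equal. Compare the percentage bearing proplatelets, and check viability and absolute counts, because losing round cells inflates that percentage.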